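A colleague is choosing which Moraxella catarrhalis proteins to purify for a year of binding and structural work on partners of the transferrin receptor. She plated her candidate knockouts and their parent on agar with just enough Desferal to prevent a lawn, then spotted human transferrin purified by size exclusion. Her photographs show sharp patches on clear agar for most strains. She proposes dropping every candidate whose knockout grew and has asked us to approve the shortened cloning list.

Cells can grow on a transferrin spot without using the receptor, even when the surrounding agar is completely clear. The likely reason is that some iron leaves the protein and enters through other transporters. That release is inferred, but the bypass itself is easy to check with a receptor mutant, and size-exclusion purification does not prevent it. Her list could therefore discard the very partners she wants. Cloning should wait for the following work.

First, pour brain heart infusion plates spanning 10 to 50 µg/ml Desferal. Spread the parent, a tbpA knockout and an lbpA knockout, each as 100 µl of log-phase culture diluted to OD600 0.05. Starving them beforehand only reduces growth. Apply 5 µl drops of iron-loaded human transferrin and lactoferrin at 50 mg/ml straight onto the agar, together with buffer and non-host transferrin.

Second, and most importantly, find the concentrations at which the parent grows strongly and the matching receptor knockout does not grow. Do this separately for the two proteins. Roughly 30 to 50 µg/ml for transferrin and 20 to 50 for lactoferrin are starting expectations, but they rest on visual scoring in one background and medium, so her own controls must decide.

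Third, retest every candidate on both proteins at the lowest and highest accepted concentrations. Include the receptor knockouts each time, and repeat with more Desferal if one grows on its own protein. Collect each patch into 1 ml of buffered saline and measure OD600, with five or six replicates.

Finally, rebuild the list. Favor genes whose loss mimics the tbpA knockout throughout the transferrin range while sparing growth on lactoferrin. Genes whose loss matters only at the top concentration, or affects both proteins, may act indirectly. Normal growth justifies calling a gene dispensable only where the receptor knockout failed. Confirm the assignments with complementation and double mutants before committing to purification, and leave physical contact for the binding work to establish.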